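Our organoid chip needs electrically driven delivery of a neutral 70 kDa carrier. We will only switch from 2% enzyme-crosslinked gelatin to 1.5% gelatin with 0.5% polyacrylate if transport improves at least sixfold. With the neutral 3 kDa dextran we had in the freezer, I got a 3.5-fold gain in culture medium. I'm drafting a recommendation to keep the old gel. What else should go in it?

Hold the recommendation until you have run 70 kDa dextran, because it could reverse your decision. Plain gelatin may pass it at about half the small tracer's mobility, whereas the blend may pass it about half again as fast. Your gain would then be around tenfold. This pattern rests on thin evidence and does not appear everywhere, so let your own measurement decide.

Cast at least three channels per gel for each of 3, 10 and 70 kDa, and keep using culture medium. Find each field as current times measured resistance divided by channel length. Record front speed under current and during an equally long rest, then divide the difference by the field.

Within each gel, divide the 70 kDa mobility by the 3 kDa mobility to get S. The gain that matters is 3.5 × S_blend/S_plain. Compare that value, with its error, against your threshold of six.

Should the big dextran outrun the small one, verify that it is uncharged and keep the result if it is. Report each size separately as tracer transport.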